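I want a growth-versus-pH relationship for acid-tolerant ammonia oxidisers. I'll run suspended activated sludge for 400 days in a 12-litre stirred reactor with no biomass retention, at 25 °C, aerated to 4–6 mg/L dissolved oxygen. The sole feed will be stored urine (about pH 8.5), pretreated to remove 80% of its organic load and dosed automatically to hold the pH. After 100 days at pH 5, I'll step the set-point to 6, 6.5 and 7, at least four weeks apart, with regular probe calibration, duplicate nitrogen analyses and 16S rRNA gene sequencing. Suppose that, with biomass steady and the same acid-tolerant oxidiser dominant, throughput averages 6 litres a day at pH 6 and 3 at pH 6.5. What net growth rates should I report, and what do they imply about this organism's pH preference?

Let's ask what drives the pump. Ammonia oxidation makes acid, and alkaline urine replaces the lost base, so throughput tracks activity. With steady biomass and no retention, net growth equals dilution rate, but anything limiting the cells will slow the pump.

Raising pH supplies more free ammonia and lowers inhibitory nitrous acid, so neither readily explains slower growth. Iron is more troubling. Ammonia oxidisers need plenty, urine contains little, and alkaline storage and pretreatment remove more. In aerated liquid, ferrous iron oxidation accelerates roughly tenfold per half pH unit, while ferric solubility falls roughly threefold or more. We have also removed much of the organic matter that might keep it dissolved. That is enough to halve growth in an organism adapted to acid, where iron comes more easily. Even with no intrinsic preference for pH 6, we could see the same throughputs, nitrogen data and dominant sequence.

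We should report 0.50 per day at pH 6 and 0.25 at pH 6.5 as net rates in this urine. They do not establish an intrinsic pH preference, because iron starvation may well cause the decline. We should measure dissolved iron at each set-point and add chelated iron at pH 6.5. Recovering throughput would identify iron limitation.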